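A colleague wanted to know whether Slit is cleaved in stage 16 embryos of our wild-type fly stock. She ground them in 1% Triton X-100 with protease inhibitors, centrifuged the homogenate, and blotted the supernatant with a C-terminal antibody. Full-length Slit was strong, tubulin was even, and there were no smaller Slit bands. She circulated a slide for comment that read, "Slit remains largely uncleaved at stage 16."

Test whether the fragment was recovered before making this claim. Pieces of one protein can differ in extractability, so neither intact Slit nor tubulin shows that the fragment reached the gel.

First, reexamine both 80 and 40 kDa. The C-terminal fragment can show clearly near 80 kDa in NP-40 extracts without collagenase. It can also be elusive in Triton extracts and emerge near 40 kDa after collagenase treatment. This disagreement between labs is unexplained, and the buffers have not been directly compared, so she should check her own material.

Next, probe for the N-terminal fragment near 150 kDa, which would indicate cleavage by itself. Verify any 80 kDa band with amontillado protease mutants, where it should almost disappear.

If neither C-terminal size is present, continue as follows.

1. Extract the Triton-insoluble pellet in hot SDS and blot it.
2. Dissociate about 75 embryos in 500 µL of M3 medium using roughly six strokes of a loose Dounce pestle, without twisting. Adjust the strokes so that the medium contains full-length Slit but no tubulin, which would suggest damage.
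3. Centrifuge at 4,000 × g for five minutes and blot the medium. Any concentrator needs a cutoff well below 40 kDa.
4. Wash the cells in PBS, resuspend in 20 µL, and add 2 µL of 10 mg/mL type VII collagenase. Leave for 20 minutes at room temperature alongside an enzyme-free sample.
5. Centrifuge at 4,000 × g for seven minutes, then blot supernatants and lysed pellets.
6. Confirm that collagenase does not generate the fragment from soluble full-length Slit.

A band seen only after digestion would support matrix retention, without measuring the amount retained or excluding degradation. Meanwhile, her slide should read, "Our extraction yielded full-length Slit but no detectable C-terminal fragment near 40 or 80 kDa. Recovery was untested, so the extent of cleavage is unknown."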